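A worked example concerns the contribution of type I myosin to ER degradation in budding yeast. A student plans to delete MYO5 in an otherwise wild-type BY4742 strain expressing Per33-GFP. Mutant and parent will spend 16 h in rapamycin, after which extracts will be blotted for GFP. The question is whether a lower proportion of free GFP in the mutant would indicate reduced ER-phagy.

The usual approach reads reduced cleavage as reduced ER-phagy, and its weakness is that dying cells also cleave little. This defeats the 16 h assay in fresh end3Δ strains and, on anecdotal grounds, in myo3Δ myo5Δ.

Here, however, only MYO5 is deleted. The single mutant remains assayable and retains bulk autophagy, so acute depletion and an early readout are unnecessary. Treat both strains with 200 ng/mL rapamycin for 16 h, and divide free GFP by total GFP in each lane. Read a reproducibly lower value in myo5Δ as reduced ER-phagy.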